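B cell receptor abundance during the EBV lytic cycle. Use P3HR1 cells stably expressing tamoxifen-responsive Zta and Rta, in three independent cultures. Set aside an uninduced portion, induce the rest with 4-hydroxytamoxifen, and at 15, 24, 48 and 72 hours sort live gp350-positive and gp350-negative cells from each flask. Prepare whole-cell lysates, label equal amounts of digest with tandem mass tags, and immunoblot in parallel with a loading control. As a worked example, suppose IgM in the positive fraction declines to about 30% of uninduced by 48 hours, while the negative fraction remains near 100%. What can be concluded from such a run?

Let's draw the three populations. Both sorted fractions shared a flask, the drug and the sorter, so with the negative cells staying near 100%, we can't blame the drop on tamoxifen or handling. Whole-cell lysis also means that receptor merely moved inside the cell would still be counted.

Could viral protein dilute IgM when we label equal amounts of digest? To reach 30%, protein per cell would have to more than triple with IgM unchanged. That is implausible, and most other host proteins, including our loading control, would fall alongside it.

Could we be sorting cells that were IgM-poor to begin with? Then we would expect low IgM from the earliest sort, with some enrichment in the negative fraction if many cells responded. A decline over time against a steady negative fraction fits loss after induction much better.

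So, with the immunoblot agreeing, we can conclude that cells reaching the late, gp350-positive stage of the lytic cycle lose roughly 70% of their IgM relative to total protein by 48 hours, while their gp350-negative neighbours retain it. Whether this comes from faster degradation, reduced synthesis during host shutoff or release from the cell is a question for the next experiment.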